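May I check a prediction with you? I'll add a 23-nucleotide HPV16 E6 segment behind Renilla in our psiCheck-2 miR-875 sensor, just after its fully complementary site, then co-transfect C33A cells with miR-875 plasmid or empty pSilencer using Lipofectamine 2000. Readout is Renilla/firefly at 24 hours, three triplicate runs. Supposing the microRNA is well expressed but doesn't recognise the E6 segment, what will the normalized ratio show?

Let's draw the transcript: Renilla coding sequence, the fully complementary miR-875 site, and then the E6 segment. Renilla light reports how much of that whole message survives and is translated. It cannot tell us which site caused a loss.

Now we cross out any recognition of E6. The perfect site is still there, so miR-875 loaded into Argonaute 2 cleaves the message, and Renilla falls while firefly, made from a separate transcript, carries on. Could the insert shield that site? It would need to form a strong hairpin with it, which is unlikely for an arbitrary 23 nucleotides.

We might also wonder whether the overexpressed microRNA acts elsewhere on the reporter or disturbs expression generally. Firefly normalisation cancels much of any shared effect, and incidental seed matches usually repress modestly. Either would probably be small beside cleavage at a perfect site, and we need neither to explain a drop.

So we expect the normalized ratio to fall clearly with miR-875, about as much as for the original sensor. As a rough estimate, it might reach 0.2 to 0.5 of the empty pSilencer value, even with no E6 recognition. That drop would tell us only that the microRNA is active. To test E6, we should replace the perfect site with the segment, or clone it alone into empty psiCheck-2, and compare it with a seed-site mutant and the insert-free vector, keeping the sensor as a separate positive control. An unrecognised segment should then give a ratio near 1, matching those negative controls.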